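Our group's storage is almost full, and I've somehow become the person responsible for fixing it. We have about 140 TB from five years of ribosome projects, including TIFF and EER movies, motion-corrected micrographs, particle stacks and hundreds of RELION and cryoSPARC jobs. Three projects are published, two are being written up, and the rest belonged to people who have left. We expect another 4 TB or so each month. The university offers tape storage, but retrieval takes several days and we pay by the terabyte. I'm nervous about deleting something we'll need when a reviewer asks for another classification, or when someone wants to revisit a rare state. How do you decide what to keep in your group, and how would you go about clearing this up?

I'd keep raw movies on tape, keep whatever records your processing decisions on disk, and delete what can be recomputed. Reviewers' requests usually need only particle stacks, so slow retrieval rarely matters.

1. List each project's size, owner and status, and have your PI approve deletions.

2. Save gain references, acquisition settings, EER fractionation, motion and CTF metadata, particle STAR or .cs files, half-maps, masks and models. Back these up separately.

3. Clear intermediate iterations, abandoned jobs and superseded extractions using the programs' cleanup tools. Check symbolic links first, because active projects may depend on a former colleague's folders.

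4. Leave both manuscripts' data accessible until acceptance, including the cleaned particle stacks from before state classification, where rare states will be.

5. Deposit published movies in EMPIAR, which is free, and remove local copies once the deposition is verified, if university policy allows.

6. Archive former members' useful movies with a README, then delete their motion-corrected micrographs. Failed collections can usually go entirely. Verify checksums and test a restore before deleting originals, and keep two copies of anything irreplaceable.

Start with motion-corrected micrographs from finished projects, often the easiest large saving. TIFF and EER movies are generally compressed already, so zipping gains little. With 48 TB arriving annually, budget for tape now, archive movies on arrival, and write 16-bit outputs.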